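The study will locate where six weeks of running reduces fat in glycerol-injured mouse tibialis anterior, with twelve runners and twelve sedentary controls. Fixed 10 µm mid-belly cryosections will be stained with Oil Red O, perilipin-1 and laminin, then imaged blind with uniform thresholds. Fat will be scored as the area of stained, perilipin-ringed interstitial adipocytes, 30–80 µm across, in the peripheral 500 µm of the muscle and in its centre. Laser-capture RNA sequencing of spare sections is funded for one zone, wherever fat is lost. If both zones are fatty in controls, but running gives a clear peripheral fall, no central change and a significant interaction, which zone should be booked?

The booking depends on whether a peripheral fall in the score represents a real local loss of adipocyte area. Oil Red O alone would leave room for doubt, since lipid can smear during sectioning and running alters droplets within muscle fibres. Here, however, a counted object must be interstitial, ringed by perilipin-1 and 30–80 µm across. Displaced oil has no such ring, and intramyocellular droplets are far smaller and lie inside the laminin outline.

An edge artefact is the next candidate, because the periphery is more exposed to fixative, tearing and adherent fat. Scoring only interstitial cells excludes fat lying outside the muscle, while fixation and cutting apply to both groups. Blind imaging with uniform thresholds leaves no evident route by which edge damage would selectively remove adipocytes from twelve runners. Uneven glycerol injury could likewise make the zones differ, but it would add scatter to both groups without readily producing an effect of running.

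The size window and fibre growth could influence the magnitude. Adipocytes shrinking below 30 µm would drop out of the count and exaggerate the fall, yet that shrinkage would itself be fat loss in the zone concerned. Larger fibres could dilute the adipocytes, but running usually causes little hypertrophy in tibialis anterior, making this a weak explanation for a clear, regional change.

Finally, an unchanged centre would mean little if it had no fat to lose, or if the contrast rested on one zone reaching significance while the other narrowly missed. Both zones are fatty in controls, and the significant interaction directly supports a difference in their responses. A small central effect remains possible, but it would not make the centre the better use of funding tied to fat loss.

The peripheral 500 µm should be booked, captured to the same boundary in runners and sedentary controls. On the stated outcome, that choice can be made with high confidence, and no further experiment is needed to justify it.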